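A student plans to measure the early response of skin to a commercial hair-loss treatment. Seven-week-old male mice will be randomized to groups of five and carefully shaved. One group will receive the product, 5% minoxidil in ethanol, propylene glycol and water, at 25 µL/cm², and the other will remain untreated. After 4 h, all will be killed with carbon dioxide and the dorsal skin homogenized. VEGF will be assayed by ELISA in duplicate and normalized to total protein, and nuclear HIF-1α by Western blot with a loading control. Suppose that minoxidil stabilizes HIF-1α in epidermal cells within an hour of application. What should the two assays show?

Treated skin should show a stronger nuclear HIF-1α band relative to the loading control and, probably, modestly more VEGF per milligram of protein than untreated skin.

Stabilized HIF-1α accumulates, enters the nucleus and activates VEGF transcription. The remaining three hours or so allow some new VEGF protein to be made, although it will lag behind HIF-1α, and deeper tissue in the homogenate will dilute both epidermal signals.

The ethanol and propylene glycol might contribute through mild irritation. That would matter for isolating minoxidil's share, but the student is measuring the response to the commercial product, solvent included. Untreated, equally shaved mice are the appropriate comparison for that question.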